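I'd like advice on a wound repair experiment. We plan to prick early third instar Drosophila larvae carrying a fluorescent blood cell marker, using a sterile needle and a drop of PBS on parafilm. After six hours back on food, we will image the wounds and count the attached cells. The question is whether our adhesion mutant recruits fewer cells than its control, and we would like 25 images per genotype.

A quick count could mistake cells gathered on displaced organs for recruitment to a simple body wall wound. When larvae at this stage are pricked in PBS, gut and fat body can push through the opening. Those animals have to be discarded, so you could also miss your target of 25.

Where that happens, my first change would be to wound under mineral oil, which may keep the organs in. Pipette 50 µL onto a pad of eight parafilm sheets, and prick the flank of abdominal segment 7 or 8 with a 1 µm tungsten carbide point. Rest the larvae in the oil on ice for ten minutes, then put them on fresh food. Treat unwounded controls likewise, and image wounded animals only if they are intact and have a melanized clot.

Before imaging, have one person alternate oil and PBS on about 30 larvae each, keeping everything else fixed, and score extrusion and next-day survival with clots. Heavy losses in both mean refining depth and handling. Few losses in either mean PBS can stay. A clear gain with oil means wounding both genotypes under oil.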